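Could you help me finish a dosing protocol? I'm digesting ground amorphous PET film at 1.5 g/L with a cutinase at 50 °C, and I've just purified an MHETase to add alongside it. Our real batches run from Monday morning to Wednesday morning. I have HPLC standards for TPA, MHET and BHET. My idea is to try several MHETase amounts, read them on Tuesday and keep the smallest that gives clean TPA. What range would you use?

Use MHETase:cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, but let Wednesday decide. Free MHETase can hinder the cutinase from the outset, while its protection against MHET buildup takes time to matter. Tuesday could show purer product but falling conversion with dose, and Wednesday a peak in the middle.

Sample every 12 hours. Add up the moles of all three products, and divide by the cutinase-only total from that sampling. Keep the dose scoring highest at 48 hours. Experience elsewhere is mixed, so repeat the series independently before fixing your protocol.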